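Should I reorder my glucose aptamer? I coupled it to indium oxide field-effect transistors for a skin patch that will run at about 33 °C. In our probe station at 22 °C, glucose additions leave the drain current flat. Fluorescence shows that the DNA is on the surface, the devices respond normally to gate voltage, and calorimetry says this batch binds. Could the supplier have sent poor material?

Before buying more, heat the stage to 33 °C and repeat the additions in the fluid your patch will sample.

Calorimetry detects binding, whereas your transistor needs charge to move. Glucose brings no charge of its own, so a strand that already sits in its bound shape can capture it invisibly. Warming can alter the empty strand's shape enough to produce a signal, in either direction.

Try 22, 26, 30, 33 and 37 °C on the same device. At each setting, wait for a steady current, then step the glucose upward roughly every 15 minutes. Do this three times, alongside DNA that cannot bind glucose. Fit current change S against concentration c with S = Smax·c/(K + c), letting the plateau Smax be negative. Only constants obtained under wearing conditions belong in the patch, and since skin temperature wanders, check that neighboring settings give the same sign.

This behavior is not well documented on oxide channels, so recovery isn't guaranteed. Replace the aptamer if it stays flat at every temperature you could use.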